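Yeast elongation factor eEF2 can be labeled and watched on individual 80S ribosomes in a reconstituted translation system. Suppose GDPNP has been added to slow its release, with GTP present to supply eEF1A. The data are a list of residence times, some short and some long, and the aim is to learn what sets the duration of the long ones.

The usual approach reads the inverse slow lifetime as the factor's dissociation rate. That fails if the nucleotide can leave first and be replaced.

Let analog dissociate after a mean time τ0, with the pocket refilling quickly. At analog:GTP ratio R and relative analog capture efficiency a, GTP wins with probability q = 1/(1 + aR). If GTP brings prompt release, escape takes 1/q rounds on average, giving

τslow ≈ τ0(1 + aR).

Departure with the original analog instead predicts a constant τslow. Both routes allow long events to become more frequent, so duration is what distinguishes them.

Measure three or more ratios at fixed total nucleotide, alongside a GTP-only control. Fit two exponentials by maximum likelihood, with independent slow lifetimes and fractions for every condition. Censor truncated dwells and subtract the bleaching rate from the fitted rates. A growing lifetime with unbroken fluorescence supports exchange.

This formula is an unvalidated guide, and exchange is inferred from bacterial EF-G kinetics. Only its own titration can show whether eEF2 behaves similarly.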